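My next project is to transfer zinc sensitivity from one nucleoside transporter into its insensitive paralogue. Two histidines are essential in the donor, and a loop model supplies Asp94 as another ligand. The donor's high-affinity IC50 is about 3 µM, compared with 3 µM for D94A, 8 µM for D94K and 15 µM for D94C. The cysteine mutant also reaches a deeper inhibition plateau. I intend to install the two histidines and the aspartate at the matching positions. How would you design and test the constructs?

Take Asp94 off your list of established ligands before designing anything. The donor is inhibited normally without that side chain, so you risk copying a bystander and leaving a real ligand behind. D94K and D94C cannot repair the assignment. An added positive charge can act remotely, and an added thiol can form a new contact or change what bound zinc does. Nor does an IC50 directly measure binding.

Work out the donor site in this order.

1. Map Asp94 and rival candidates in models of different conformations, recording their domains and access to water. Wherever a zinc-bound structure exists, measure their distances to the metal. It captures only one state, but deserves more weight than a modelled loop.

2. Mutate the rivals to alanine. Where nothing changes, try lysine for repulsion, cysteine for stricter coordination geometry and, at aspartates, glutamate for length. Include D94E. Histidine is bulky and may block surface delivery. Interpret only constructs with adequate surface expression and transport.

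3. Titrate from submicromolar to millimolar zinc alongside wild type and an essential-histidine mutant, which defines low-affinity background.

4. Compare a one-component fit with

   v/v0 = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2).

   Here v/v0 is uptake relative to zinc-free uptake, K1 and K2 are the high- and low-affinity IC50 values, and f is the fraction inhibited through the high-affinity site. Report K1 and f, since inhibition can become deeper yet less potent. If one component suffices, use the background control to distinguish a lost site from complete inhibition through it.

5. Start any simulations without imposed zinc bonds. Forced geometry cannot confirm itself, and stability alone proves no contact.

6. Transfer the residues supported by mutagenesis and structure, then titrate the recipients in the same way.

Some sites tolerate losing a real ligand, and reports from different labs are mixed. Check your case by building the recipient with and without the aspartate.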